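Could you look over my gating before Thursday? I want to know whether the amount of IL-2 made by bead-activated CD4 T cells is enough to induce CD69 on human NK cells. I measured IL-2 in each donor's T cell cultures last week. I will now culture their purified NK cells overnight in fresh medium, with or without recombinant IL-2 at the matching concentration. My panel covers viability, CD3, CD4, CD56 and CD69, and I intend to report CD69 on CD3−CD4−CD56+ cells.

Your gate suits this experiment. It would be a concern if the NK cells shared a well with activated T cells. There, NK cells can pick up CD3 during contact and stain dimly for CD4, so excluding those markers discards real NK cells. You would then label the purified NK cells with a tracking dye before mixing and identify them by that dye.

Your T cells, however, only tell you which concentration to use. The NK cells receive recombinant IL-2 in fresh medium and never meet them, so go ahead as planned.

1. Check the purity of each NK preparation, and split it between treated and untreated wells.
2. Harvest and stain both conditions together, including a fluorescence-minus-one control for CD69.
3. Select live singlets, followed by CD3−CD4−CD56+ cells. Excluding CD3 usefully removes any T cells left after purification, including those that express CD56.
4. Apply the same CD69 boundary to both conditions.
5. Subtract the untreated percentage from the treated percentage for each donor.

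That difference tells you how much CD69 this dose of IL-2 induces by itself.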